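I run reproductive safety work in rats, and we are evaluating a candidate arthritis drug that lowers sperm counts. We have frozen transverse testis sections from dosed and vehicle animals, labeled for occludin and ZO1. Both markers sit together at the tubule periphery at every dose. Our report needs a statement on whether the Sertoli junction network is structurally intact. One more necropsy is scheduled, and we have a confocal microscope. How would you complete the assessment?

Base that statement on surface views of whole-mount tubules. The network runs parallel to the tubule wall, and a transverse slice shows only its cut edge. Disconnected remnants can still hold both proteins at the periphery, so your slides could look normal despite severe damage. They support only a statement about position.

At necropsy, handle dosed and vehicle tissue together.

1. Strip the tunica from one fresh testis and gently separate the tubules in PBS.
2. Clear interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in PBS containing 1% paraformaldehyde and 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
5. Block for 1–2 hours in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. Incubate overnight at 4°C with antibodies to ZO1 and WT1, which marks Sertoli nuclei. Wash, add secondaries for 1–2 hours, wash and mount.
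7. Record confocal stacks through the near junctional layer and make maximum-intensity projections. Keep the far wall out, or its lines may bridge real gaps.

These are mouse conditions, so first confirm that they give a connected network in untreated rats. Then compare continuous borders with fragments across several regions per animal, since junctions remodel with stage. The fraction of fully outlined Sertoli cells per rat is a sensible but unvalidated score.

Section the opposite testis for claudin-11, claudin-3 and JAM1, as the latter two may shift while your markers stay basal. Claims about membrane contacts need electron microscopy, and claims about sealing need interstitial sulfo-NHS-LC-biotin injection in separate testes.

State in the report that sensitivity to mild injury is unknown and that germ cell loss may itself change the pattern.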